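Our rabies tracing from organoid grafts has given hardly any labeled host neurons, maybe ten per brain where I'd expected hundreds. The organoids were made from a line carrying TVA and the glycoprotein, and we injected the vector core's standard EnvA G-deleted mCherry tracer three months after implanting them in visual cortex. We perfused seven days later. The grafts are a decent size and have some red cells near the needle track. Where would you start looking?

I'd start with the starter cells. Having only some red cells near the track suggests too few neurons expressing both TVA and glycoprotein, most likely through silencing during differentiation. Stain your existing sections for mCherry, HuNu, NeuN and glycoprotein or its reporter, then count starters. That helps separate these causes, in my order of likelihood.

1. The helper cassette has been silenced. Trace TVA is enough for infection, whereas spread needs plenty of glycoprotein, so red cells don't prove it works. Cells that still express it may also be the less mature ones, with fewer inputs. If expression is weak, inject remaining grafts with a helper virus about three weeks before rabies. It must be restricted to graft cells, for example by Cre dependence if they carry Cre, or you'll create host starters. Otherwise, remake the line with CAG-driven helpers at AAVS1. Silencing can happen there too, so check expression in old organoids and in grafted neurons at the age you'll trace.

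2. Too few neurons were infected. If helper expression is widespread but starters are scarce or mostly glial, use a fresh aliquot of at least 10^8 infectious units/ml. Inject 200 to 300 nl at each of three sites, avoiding any necrotic core.

3. Spread is inefficient. The core's standard is probably SAD B19, so ask. If you have plenty of healthy, glycoprotein-positive starters, try 10 to 14 days, although seven normally gives decent labeling. CVS-N2c with its matching glycoprotein usually spreads better and is less toxic.

4. Host input is still sparse. Three months is often enough, but grafts vary, especially with a thick glial scar. Check the border with GFAP. If everything else looks good, express ChR2 in host thalamus or contralateral cortex and record light responses in the graft, or trace again at five to six months.

Before using more mice, amplify mCherry by antibody through adjacent cortex and the LGN, since native fluorescence can miss faint cells. Report host cells per starter, because ten inputs from ten starters suggests an infection problem, while ten from five hundred points to spread or connectivity.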